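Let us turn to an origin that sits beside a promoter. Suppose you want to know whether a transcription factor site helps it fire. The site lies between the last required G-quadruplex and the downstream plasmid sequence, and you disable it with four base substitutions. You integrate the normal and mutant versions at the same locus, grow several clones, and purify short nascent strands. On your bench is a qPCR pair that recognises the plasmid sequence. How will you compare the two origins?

The usual approach is to run one shared pair on both, and its weakness appears when constructs differ in spacing. Nascent strand signal forms a peak. If you delete DNA between the motif and the amplicon, you slide the amplicon towards the motif, and the origin can look stronger than it is. In that case you would design different pairs to restore a common distance.

Now look at what we actually did. We substituted four bases, adding none and removing none. The amplicon is exactly as far from the G-quadruplex in the mutant as in the normal origin. The flaw does not arise, and the pair on your bench is the right one to use.

First, take at least two independent clones of each version, and prepare genomic DNA from them. Run dilution series to calibrate your primers. Reading each locus against its own line's genomic DNA also puts the results on a per-copy basis.

Second, measure three targets in every nascent strand preparation. You need your plasmid amplicon, a strong endogenous origin, and a background site about 5 kb away.

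Third, divide the calibrated plasmid signal by the calibrated endogenous signal from that same preparation. Why? Because you never recover precisely the same amount of nascent DNA twice. Do likewise for the background site, so that you know what no enrichment looks like.

Finally, divide the mutant's enrichment by the normal origin's, and see whether the clones agree. If the mutant is consistently lower, you have evidence that the binding site promotes initiation here. If they are alike, you have found no requirement for it within the precision of your assay.

You might also measure replication timing, but remember that promoter mutations can change timing while largely preserving nascent strand signal. For the question we asked, the direct comparison with one primer pair is sound.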